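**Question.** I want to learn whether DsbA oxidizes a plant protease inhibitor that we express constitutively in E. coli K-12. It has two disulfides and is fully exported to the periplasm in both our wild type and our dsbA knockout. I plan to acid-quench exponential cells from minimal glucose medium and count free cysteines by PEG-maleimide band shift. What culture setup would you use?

**Best answer.** The first thing people will suggest is an export defect in the knockout, but your protein reaches the periplasm in both strains.

The subtler issue is that your assay shows whether a conversion happened, without showing what performed it. Close the normal path while a side path stays open, and the normal one looks irrelevant. Pharmacologists see this in arteries fitted with a light-activated channel: bright light gives nearly full contraction with the native calcium channels blocked, probably because calcium comes through the new channel.

Your possible side path is oxidation by air. If it outruns growth, both lanes will show mostly oxidized protein, and you could wrongly rule DsbA out. I can't predict that rate for a plant protein, so test it.

For some of E. coli's own substrates, aeration allows disulfides to form without DsbA, and steady-state measurements understate dependence even with both strains treated alike. Set up four cultures: each strain shaken, and each sealed in a completely filled 15 mL screw-cap tube. Try starting at OD600 0.01–0.02, monitor duplicates, and harvest at 0.4, or sooner if growth slows. Move 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA as soon as the cap is off. Blot OmpA as a control, which should be far more reduced in the sealed knockout, and then compare your protein between strains within each condition.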